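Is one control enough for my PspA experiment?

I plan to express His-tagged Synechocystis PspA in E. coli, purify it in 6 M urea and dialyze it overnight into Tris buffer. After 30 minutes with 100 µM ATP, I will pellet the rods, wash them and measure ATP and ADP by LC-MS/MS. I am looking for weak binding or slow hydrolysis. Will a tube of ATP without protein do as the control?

Every protein sample in your design receives ATP, so you cannot see what was there beforehand. Refolded PspA can show traces of ATP and ADP with none added, despite the urea, and your protein-free tube misses anything in the preparation.

Process rods that never received ATP identically, and extract and inject buffer-only blanks among the treated samples. If those blanks show signal, eliminate the contamination and repeat. If untreated signal exceeds the blanks and rises with protein amount, try subtracting it per mole of protein, batch by batch, and report net gain.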